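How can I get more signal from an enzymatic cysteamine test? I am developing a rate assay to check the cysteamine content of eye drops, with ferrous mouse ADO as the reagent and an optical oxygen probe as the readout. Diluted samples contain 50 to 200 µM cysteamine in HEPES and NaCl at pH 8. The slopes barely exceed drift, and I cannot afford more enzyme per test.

Far below KM, your slope is approximately (kcat/KM)[E][S], and for mouse ADO that efficiency depends strongly on glycerol. Bringing the reaction to 55% raises it around sevenfold, probably because cysteamine then more readily grips the ferrous iron with its amine as well as its sulfur. Your aqueous buffer forfeits that sensitivity, and a splash of glycerol will recover little.

Build each 1 mL test from 688 µL of 80% glycerol by volume, 40 µL of 0.5 M HEPES (pH 8) and 50 µL of 1 M NaCl, with water, enzyme and sample making up the rest. Air-equilibrate at 25 °C and start with the sample. Keep final glycerol identical in standards and unknowns, counting the enzyme stock, and calibrate the probe in that mixture. Don't swap in sucrose or PEG-200 or stabilize with BSA, as all three inhibit.

This rests on little evidence, and your excipients could interfere. Try spiked formulation at 0, 40 and 55%, with and without enzyme, and check that steeper slopes come with more hypotaurine.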